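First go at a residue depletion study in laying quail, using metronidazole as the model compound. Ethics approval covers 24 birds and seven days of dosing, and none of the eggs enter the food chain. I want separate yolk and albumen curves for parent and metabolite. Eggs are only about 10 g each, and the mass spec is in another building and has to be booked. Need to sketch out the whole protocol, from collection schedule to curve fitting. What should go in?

I'd dose 20 birds, keep four as controls, and analyse individual eggs in frozen batches.

1. Acclimatise for two weeks in individual cages on 16 hours of light, collecting blank eggs for validation.
2. Dose orally at a fixed time for seven days. Around 30 mg/kg daily is a reasonable starting point, subject to your approval.
3. Collect daily through dosing and for 14 days afterwards, recording bird and laying time. Keep collecting to day 21 after dosing as a reserve, since yolk clears more slowly.
4. Separate eggs before freezing, rolling yolks on filter paper to remove albumen. Expect about 3 g of yolk and 5 to 6 g of albumen. Weigh, homogenise and freeze duplicate 1 g portions on the day of laying, in darkness at -20 °C or ideally -80 °C. Both compounds decline in refrigerated hens' eggs and may in quail too, which would distort your curves. Check frozen stability by assaying pooled yolk and albumen from dosed birds fresh and after your longest storage, since spikes may behave differently.
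5. Add deuterated metronidazole and hydroxymetronidazole, extract with 4 mL acetonitrile, and defat yolk with hexane. Validate each matrix separately, aiming to quantify 0.5 µg/kg and diluting high samples.
6. Book a pilot run on two or three birds first. Analysing everything means roughly 800 extracts, so start with alternate days and fill gaps.
7. Fit log concentration against time since the last dose for each analyte and matrix, using only the terminal decline, with bird as a random effect. Treat results below quantification as censored, and report half-lives with confidence intervals.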